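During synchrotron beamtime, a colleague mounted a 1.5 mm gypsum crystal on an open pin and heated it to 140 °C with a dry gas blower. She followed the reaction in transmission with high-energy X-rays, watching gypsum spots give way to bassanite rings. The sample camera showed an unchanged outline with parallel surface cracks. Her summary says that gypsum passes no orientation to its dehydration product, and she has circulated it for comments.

The summary goes beyond what this specimen can show. A penetrating beam mostly samples the interior, and a blower dries only the outside. At this thickness, released water probably pools in cavities, dissolves gypsum and deposits bassanite at random. Any oriented skin contributes little signal, however bright the source.

The essential change is to reduce the size before dehydration. She should crush some unheated crystal, sieve it below 35 µm and give it an hour at 130 °C in an open dish. A mass loss near 15.7% indicates full conversion to bassanite. She should keep it under dry nitrogen, then transfer the finest grains in absolute ethanol to carbon-coated TEM grids.

Rapid electron diffraction at several positions on several grains will test inheritance. Porous grains that were single crystals and still give single-crystal bassanite patterns support it. Rings appearing during exposure may be CaO and need indexing.

For now, her conclusion should cover only the bulk of this crystal. The size at which behaviour changes is unsettled, and a thickness series on the same beamline could locate it.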